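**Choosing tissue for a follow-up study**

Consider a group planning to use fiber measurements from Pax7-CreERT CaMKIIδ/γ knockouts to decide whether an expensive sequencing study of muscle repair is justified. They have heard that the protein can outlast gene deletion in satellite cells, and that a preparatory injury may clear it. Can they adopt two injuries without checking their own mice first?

They should check first. CaMKII can indeed linger in quiescent satellite cells three months after tamoxifen, but an extra injury costs eight weeks, may leave its own deficit and cannot correct failed recombination. Measure recombination and protein in pure, freshly sorted cells from uninjured and once-regenerated legs, alongside controls. If protein is already absent and fiber depletion is unnecessary, one injury suffices. If it withstands efficient recombination and declines only with regeneration, two injuries may help, and the group should pilot them against one before paying for sequencing.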